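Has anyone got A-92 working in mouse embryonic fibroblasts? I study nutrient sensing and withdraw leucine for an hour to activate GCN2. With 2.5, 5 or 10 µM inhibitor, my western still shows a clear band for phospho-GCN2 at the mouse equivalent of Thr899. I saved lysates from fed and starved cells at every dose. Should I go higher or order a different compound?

Blot those lysates for phospho-eIF2α (Ser51) and total eIF2α before changing anything. Use the smallest dose that stops starvation from increasing their ratio and leaves fed cells no higher than vehicle. A-92 can block the substrate's phosphorylation while GCN2 still autophosphorylates, so your band doesn't show that it failed. Going higher to remove it risks triggering eIF2α phosphorylation with the drug itself. Experience varies among labs, and starved mouse cells may behave differently, so check that your dose brings the ratio down to that of starved GCN2-deficient fibroblasts.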